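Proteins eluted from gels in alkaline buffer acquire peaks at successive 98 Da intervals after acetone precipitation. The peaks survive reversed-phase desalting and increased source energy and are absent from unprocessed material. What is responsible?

The likeliest cause is covalent modification by mesityl oxide, formed from the acetone. Base promotes acetone's aldol condensation, and the product can add to nucleophilic side chains such as cysteine, lysine and histidine, giving a ladder in steps of 98.07 Da. Survival through desalting and increased source energy argues against the usual phosphate or sulfate adducts.

Accurate mass is the quickest check, since those adducts add 97.97 to 97.98 Da. Measure the spacing on a small protein or a digest, where 0.1 Da is easy to distinguish. You can also split one eluate and precipitate it with acetone as it is, with acetone after neutralisation, and with trichloroacetic acid (TCA). The ladder should be strongest in the first and absent from the last.

Cold and short incubations don't reliably prevent it, so precipitate with TCA instead. Add one-third volume of 100% (w/v) TCA, leave on ice for 30 minutes, spin, and wash twice with fresh, ice-cold acetone, removing it promptly. These washes are less risky because the pellet is acidic. Avoid warming the pellet or redissolving it in alkaline buffer while acetone remains. This suits histones, but check recovery for other proteins.

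Alternatively, try bringing the eluate to about pH 6 or below before adding four volumes of acetone at −20 °C, and check that the ladder is gone. Methanol/chloroform/water also removes SDS well. With histones, prefer TCA, since acetone can lose H1 and methanol/chloroform/water can also cause heavy losses.

Don't count on reversing the modification in existing samples. Prepare them again where possible, or allow for a variable 98.073 Da addition in the analysis so it isn't mistaken for a biological modification.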